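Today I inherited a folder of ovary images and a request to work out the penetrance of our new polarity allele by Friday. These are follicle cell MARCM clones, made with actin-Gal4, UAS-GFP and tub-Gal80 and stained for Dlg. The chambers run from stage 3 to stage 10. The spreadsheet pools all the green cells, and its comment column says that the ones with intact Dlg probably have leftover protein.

I can't pool these stages. Starting at stage 6, green needn't mean mutant, probably because Gal80 no longer holds back all the Gal4. If a quarter of my green cells were non-mutant, a complete defect would read as three-quarters penetrant. Leftover protein will have to wait as an explanation.

So I'll stage every chamber first and base Friday's number on stages 3–5. Older ones get labelled "genotype uncertain". The cutoff comes from one lab's unquantified observation, so I'll also count green cells by stage in matched flies without FLP.

Could I just keep the late cells that lack Dlg? No, that is circular, and pipetting damage can remove Dlg and nuclear GFP from cells that look fine.

For late stages I need a new cross, marked by loss of ubiquitin-driven nuclear RFP. I'll use needles, fix before pipetting with 1000 µl tips, look for twin spots, and process ovaries unable to form clones alongside to reveal false patches. If verified mutants still keep Dlg, I'll revisit perdurance.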